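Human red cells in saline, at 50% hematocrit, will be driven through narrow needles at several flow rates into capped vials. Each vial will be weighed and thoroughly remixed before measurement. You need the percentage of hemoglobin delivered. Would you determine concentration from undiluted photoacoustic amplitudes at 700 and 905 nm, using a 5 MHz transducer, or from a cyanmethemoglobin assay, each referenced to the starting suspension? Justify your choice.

Model answer: Settling could bias either measurement, but remixing every vial deals with that.

The variable under test can also rupture the particles carrying the substance being counted. A method that reads a dense suspension directly may then confuse release with removal. Reduced scattering is a possible reason, although the cause remains open.

Here higher flow may lyse more cells, and lysis lowers the photoacoustic estimate. Fast injections would appear to leave hemoglobin behind in the syringe or needle, even with complete delivery. Referencing to the starting suspension cannot help, because its cells are intact.

Choose the chemical assay. Under these conditions photoacoustic amplitude reports something close to intact-cell hematocrit: at 30% lysis, a 50% suspension reads about 34%, although it contains all its original hemoglobin. The cyanmethemoglobin reagent lyses every cell, so earlier damage makes no difference. Assay unspun portions of the starting and delivered material at 540 nm, multiply by their respective volumes, and take the ratio. If delivery proves complete in concentration terms, the fractional photoacoustic decline can separately estimate lysis, once calibrated against mixtures of that donor's cells and lysate.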